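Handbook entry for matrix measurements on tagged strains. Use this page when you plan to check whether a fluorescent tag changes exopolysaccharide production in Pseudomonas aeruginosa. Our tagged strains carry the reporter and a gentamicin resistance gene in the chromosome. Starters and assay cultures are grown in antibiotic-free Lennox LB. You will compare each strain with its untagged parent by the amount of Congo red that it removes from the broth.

Dye missing from a supernatant measures binding as long as unbound dye stays dissolved. Gentamicin in LB breaks that condition by precipitating Congo red, an effect known from practice rather than controlled tests. These strains carry the resistance gene, but none of their cultures contains the drug, so the ordinary procedure applies.

1. Inoculate the tagged strain and its parent into Lennox LB with 40 µg/mL Congo red. A shared batch gives both the same starting amount of dye.
2. Include uninoculated dye medium and a dye-free wild-type culture. These supply the total dye signal and the culture background.
3. Incubate for 3 days at 37°C without shaking, so that matrix accumulates.
4. Vortex and pipette to disperse clumps, then spin at 14,000 g for 5 minutes to collect the bound dye.
5. Read supernatant OD490 and subtract the background, which leaves the signal from free dye.
6. Calculate 100 × (total − free) / total, and report it as percent binding for the tagged strain beside the value for its parent.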